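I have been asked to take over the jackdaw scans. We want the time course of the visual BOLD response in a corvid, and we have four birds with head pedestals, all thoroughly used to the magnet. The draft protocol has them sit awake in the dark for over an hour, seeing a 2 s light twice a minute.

With nothing to gain, comfortable birds may sleep through those lights and dilute my average. I'll seek approval for overnight water removal, if safe for jackdaws, then offer an unconditional sip with each flash and free water afterward. Banning rewards would buy little stillness, since a rigidly held skull hardly shifts during drinking. I'll record the free jaw with a piezoelectric sensor and analyze the entopallium, the primary visual area, accepting that its signal reflects light plus water. This is borrowed from practical experience with pigeons, so I'll pilot sip size, eye opening and motion.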